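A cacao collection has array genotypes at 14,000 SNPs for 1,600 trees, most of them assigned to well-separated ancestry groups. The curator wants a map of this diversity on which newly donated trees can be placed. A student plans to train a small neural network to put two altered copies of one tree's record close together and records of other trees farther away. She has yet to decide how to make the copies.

**1. How do these genotypes arise, and what does that suggest about the copies?**

A tree inherits one allele from each parent, giving a count of 0, 1 or 2 at each SNP. Relatives differ by one allele at many sites, and nothing marks those sites. Copies made by hiding markers lack such differences, because the damage is flagged and every visible call stays exact. The network may therefore learn individual fingerprints instead of ancestry. That explanation is untested, but masking alone can leave several times the error on new individuals, and hiding more does not help. Unflagged allele changes should be the main alteration.

**2. How should she train the network?**

For every copy in every batch, draw separate flipping and masking rates uniformly from about 0 to 0.99. These need not be biologically realistic. Flip each marker with the first probability, turning 0 or 2 into 1, and 1 into 0 or 2 with equal chance. Then mask with the second probability and one-hot encode four states, including missing.

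Use two convolutional and three dense layers, with three outputs normalized to unit length. Call the two copies' outputs a and p, and another tree's output n. For each triple, subtract (a+p+2n)/4 and divide all three vectors by the largest resulting length. Minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), summing over the other trees. Display the sphere in an equal-area projection.

**3. How can she tell whether it works for cacao?**

The evidence is narrow, and subtle structure or sparse panels may change the advantage. She should cross flipping and masking maxima of 0, 0.5 and 0.99 over several seeds, classifying held-out trees by their three nearest training neighbors. Gaps of about one percentage point are unresolved. She should also hide shared sets of 20% of markers in groups of held-out trees and confirm that they do not cluster by missingness.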